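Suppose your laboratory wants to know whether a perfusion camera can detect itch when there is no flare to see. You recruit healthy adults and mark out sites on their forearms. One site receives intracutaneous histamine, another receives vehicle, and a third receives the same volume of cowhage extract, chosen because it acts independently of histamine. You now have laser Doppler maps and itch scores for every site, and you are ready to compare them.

A quick analysis would announce that the camera detects flare-free itch, when it has most likely detected an ordinary flare. You see, "non-histaminergic" tells you nothing certain about flare. What matters is whether you recruit mechano-insensitive C-fibres, and that depends on route as well as agent. Cowhage spicules redden about a square centimetre. Put the extract through a needle and you should expect upwards of ten. We think the injection reaches deeper endings, though that remains an inference.

So repeat the third condition. If you can do without a syringe, use spicules. Otherwise, inject 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at just 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both mainly excite mechanosensitive fibres. Do not be put off by a little redness right at the BAM8-22 site.

Then verify it in a pilot. Scan before injection and after 1.5 and 3.5 minutes. Multiply the pixels exceeding baseline noise by pixel area, and take the bigger value. Start with a boundary near 1 cm², and let your vehicle and histamine sites refine it.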